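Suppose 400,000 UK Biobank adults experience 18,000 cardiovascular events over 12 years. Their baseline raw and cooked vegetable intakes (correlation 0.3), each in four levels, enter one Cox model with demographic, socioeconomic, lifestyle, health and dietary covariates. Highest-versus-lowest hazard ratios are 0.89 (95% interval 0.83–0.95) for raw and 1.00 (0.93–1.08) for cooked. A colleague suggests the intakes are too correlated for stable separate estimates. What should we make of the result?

A Cox model containing both intakes estimates each coefficient from the variation that the other does not explain. Estimates become unstable when little independent variation remains, as happens with correlations around 0.9. At 0.3, the intakes share only 9% of their variance. The variance inflation factor is roughly 1/(1 − 0.09), or 1.1, which widens standard errors by about 5%. With 18,000 events, that is negligible, and the reported intervals already include it. The colleague's concern does not apply, and both intakes should stay in the model.

Holding cooked intake and the other covariates constant, the highest raw intake is associated with an 11% lower cardiovascular hazard than the lowest, with an interval of 5% to 17% lower. Cooked intake shows no evident association, with the data compatible with a hazard from 7% lower to 8% higher. Any claim that the two associations differ should rest on a direct contrast of the coefficients. Both hazard ratios can be reported as stable, mutually adjusted associations.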